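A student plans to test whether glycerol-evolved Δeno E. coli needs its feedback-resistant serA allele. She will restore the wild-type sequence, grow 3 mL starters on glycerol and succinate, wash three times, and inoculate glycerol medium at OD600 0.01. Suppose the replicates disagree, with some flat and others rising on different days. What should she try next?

Consider what the cells experience before measurement. A medium can keep a defective strain growing while still favouring any variant that overcomes the defect, and each generation compounds the advantage. Plasmids carrying bacterial defences against phage can similarly emerge from a cloning host inactivated, possibly because cells with damaged copies fare better. Picking more colonies from that host is little help.

Her revertant is a single mutation from regaining feedback resistance, and the starter's glycerol probably rewards that step. Starters would then deliver different numbers of suppressors, giving scattered lags. Averaged, these would suggest that the allele merely speeds growth.

She should therefore remove the test substrate from the starter before adding replicates. M9 with xylose and 40 mM succinate prevents escape on glycerol for over five days, an empirical result limited to this background. A reasonable trial concentration of xylose is 5 to 10 mM. She should start eight cultures from separate verified colonies on glycerol-free plates, plot each individually, and sequence the entire serA gene from any that grows on glycerol.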